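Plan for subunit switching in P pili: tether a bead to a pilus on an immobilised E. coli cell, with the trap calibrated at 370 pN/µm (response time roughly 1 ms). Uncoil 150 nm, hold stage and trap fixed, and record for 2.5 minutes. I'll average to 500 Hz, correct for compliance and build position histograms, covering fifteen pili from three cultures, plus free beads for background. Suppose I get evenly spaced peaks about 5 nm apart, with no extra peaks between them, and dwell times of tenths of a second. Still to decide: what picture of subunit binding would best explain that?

Could averaging to 500 Hz hide an intermediate? Each point spans 2 ms, and the trap already blurs events below roughly 1 ms, so little is lost. Dwells of tenths of a second span around a hundred points, and any intermediate with comparable stability would form its own peak. The 5 nm spacing fits the length gained when one PapA subunit leaves the helical rod. With stage and trap fixed, each opening lowers the tension and favours reclosing, so the pilus hops among neighbouring lengths. The best picture is two-state binding: subunits at the boundary between coiled and uncoiled rod unbind and rebind one at a time, each in a single step on the millisecond scale.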